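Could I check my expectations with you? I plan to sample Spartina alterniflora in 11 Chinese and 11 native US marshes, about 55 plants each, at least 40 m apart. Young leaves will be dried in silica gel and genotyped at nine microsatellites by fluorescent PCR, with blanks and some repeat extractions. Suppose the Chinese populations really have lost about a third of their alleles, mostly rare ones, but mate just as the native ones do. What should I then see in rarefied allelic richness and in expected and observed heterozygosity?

My first thought is that Spartina spreads by rhizomes, so I could sample one clone twice, and more often in one country. Distinct patches are usually metres to a few tens of metres across, though, so 40 m spacing should make repeats uncommon. Even five repeats among 55 plants would leave 100 independent gene copies instead of 110, costing a few percent of the alleles against a loss of 33%. Mimicking that loss would take extensive duplication, which nine variable loci would expose as matching genotypes.

Next I wonder whether the sample is deep enough to see rare alleles. With 100 gene copies, I would detect an allele at 2% frequency about 87% of the time, and one at 1% about 63% of the time. Some lost alleles would therefore have been missed in native samples too, which softens the contrast without erasing it.

Heterozygosity responds much less, because it depends on squared frequencies. As a rough illustration, I take a locus with 12 alleles and expected heterozygosity of 0.80. Removing four alleles at 2% each and rescaling the rest raises homozygosity from 0.20 to about 0.235. A third of the alleles disappear, but heterozygosity falls only about 4%.

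So I would expect clearly lower rarefied richness in China, by roughly a quarter to a third when rarefied to about 50 plants. Expected heterozygosity should be only slightly lower, perhaps by 0.02 to 0.06, and may not differ significantly. With mating unchanged, observed heterozygosity should fall in proportion, leaving FIS similar in both countries, and near zero if mating is close to random.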